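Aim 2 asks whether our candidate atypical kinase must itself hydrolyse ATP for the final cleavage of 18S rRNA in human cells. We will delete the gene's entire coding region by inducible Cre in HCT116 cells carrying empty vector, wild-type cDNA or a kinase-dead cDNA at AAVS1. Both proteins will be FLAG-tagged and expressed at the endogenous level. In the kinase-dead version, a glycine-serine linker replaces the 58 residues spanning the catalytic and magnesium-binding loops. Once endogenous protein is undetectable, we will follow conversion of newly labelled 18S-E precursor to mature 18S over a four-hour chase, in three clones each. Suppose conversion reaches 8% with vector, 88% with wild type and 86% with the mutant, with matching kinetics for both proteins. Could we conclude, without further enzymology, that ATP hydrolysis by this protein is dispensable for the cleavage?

The main way a kinase-dead rescue misleads is that the mutant retains some activity. If hydrolysis normally took, say, a second within a maturation step lasting half an hour, a hundredfold slower point mutant could look almost normal. Your construct, though, removes both the catalytic and magnesium-binding loops, so the machinery for the reaction is absent. Useful hydrolysis from what remains is not a credible explanation for wild-type kinetics, and an ATPase assay, with its own background from contaminating enzymes, would add little. The usual objection to so large a deletion is misfolding, but that would confound a failure to rescue, and yours rescues.

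Could endogenous protein below the detection limit be doing the work? The vector cells should have the same remnant, along with any cells that escaped Cre, and they reach only 8%. The mutant restores 78 of the 80 percentage points that wild type does. That comparison leaves out the possibility that the mutant assists the remnant, but a trace of enzyme would then have to carry the whole flux at normal speed, and nothing here suggests that. Deleting the entire coding region also leaves no endogenous fragment to complement the mutant.

Overexpression could force a bypass, but both proteins are at the endogenous level, and three clones each make a chance suppressor unlikely. A four-hour endpoint could conceal a delay, but you have matching kinetics. Old 18S cannot account for the signal either, because you follow newly labelled precursor into product.

So yes, with those results I would conclude with high confidence, and without further enzymology, that ATP hydrolysis by this protein is dispensable for 18S-E cleavage in HCT116 cells, although the protein itself is needed for efficient cleavage.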